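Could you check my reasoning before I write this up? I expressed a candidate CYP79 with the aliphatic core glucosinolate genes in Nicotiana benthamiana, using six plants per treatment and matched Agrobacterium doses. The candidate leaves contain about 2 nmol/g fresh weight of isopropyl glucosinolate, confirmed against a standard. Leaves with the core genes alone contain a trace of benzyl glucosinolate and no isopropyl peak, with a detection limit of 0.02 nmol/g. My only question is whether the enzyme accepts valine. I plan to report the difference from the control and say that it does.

Your control has no detectable isopropyl glucosinolate, and your signal is about a hundred times the detection limit. The ordinary comparison is sound, so go ahead.

Subtraction becomes misleading when control leaves already make the compound of interest and the candidate's signal is within a few times that amount. An active CYP79 can suppress host production, so deducting the control may remove product that the enzyme really made. That would matter if you were asking about phenylalanine and the benzyl trace. For the valine product, there is no measurable background to lose. Subtraction could shift your answer by at most 0.02 nmol/g, or about one percent, so this claim needs no extra control with an unrelated CYP79.

Give the candidate's mean and spread, list the control as not detected, and state the detection limit. Conclude that the enzyme accepts valine when expressed with the aliphatic core genes in N. benthamiana. Whether it does so in its native plant is a separate question.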